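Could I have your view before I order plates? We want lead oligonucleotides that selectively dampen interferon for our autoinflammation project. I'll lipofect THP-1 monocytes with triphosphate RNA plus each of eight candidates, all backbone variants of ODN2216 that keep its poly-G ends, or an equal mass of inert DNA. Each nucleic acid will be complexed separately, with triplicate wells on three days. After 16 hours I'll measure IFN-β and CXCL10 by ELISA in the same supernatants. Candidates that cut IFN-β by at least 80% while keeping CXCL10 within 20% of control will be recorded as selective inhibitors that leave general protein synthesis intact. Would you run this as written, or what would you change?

Candidate and control wells get the same RNA and the same mass of DNA, and separate complexing limits competition during packaging. Uptake could still differ, but a gross delivery failure should pull down both readouts. Three days of triplicates should resolve an 80% fall. TLR9 stimulation is conceivable with this parent sequence, although THP-1 cells generally respond weakly through it.

What all eight candidates share, and the inert DNA lacks, is poly-G ends. These can form quadruplexes that bind many proteins, and delivering them into the cytosol could provoke stress, translational arrest or apoptosis. Agreement across backbones would therefore offer no reassurance. Everything rests on whether CXCL10 would reveal such a general effect.

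I doubt that it reliably would. A 16-hour supernatant records accumulated secretion, so protein released before a shutdown still counts. CXCL10 is also strongly induced, both directly by RNA sensing and by small amounts of interferon, and its output may stay near a plateau while IFN-β collapses. An abundant transcript can sustain production under partial translational inhibition, whereas the short-lived IFN-β message may lose its window. Measuring both in one supernatant removes sampling differences but none of these biological ones. A generally harmful oligonucleotide could thus meet my exact definition of a selective lead.

A metabolic viability assay would not settle this, because cells can remain alive while making little protein. The claim concerns synthesis, so I need to measure that directly, while interferon is being produced as well as at harvest.

I will keep the screen but add a puromycin incorporation assay in matched wells at about 6 and 16 hours, with inert DNA and cycloheximide as references. Only candidates that meet the ELISA criteria and preserve incorporation will be called selective. Translational shutdown is an unproven risk here, but I am quite sure CXCL10 alone cannot rule it out.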